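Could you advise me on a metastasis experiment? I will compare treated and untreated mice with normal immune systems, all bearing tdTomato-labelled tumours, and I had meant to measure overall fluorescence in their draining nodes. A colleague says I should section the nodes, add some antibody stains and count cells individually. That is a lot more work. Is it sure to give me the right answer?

Yes, it is worth doing, and the stains will show you where the follicular dendritic cell networks lie. I cannot promise a more accurate comparison, because the method has not been tested against overall fluorescence or flow, and sections can miss small deposits.

Without it, you risk scoring transferred protein as metastasis. In female C57BL/6 mice with EO771 tumours, those networks accumulate tdTomato whether spread is high or low, inflating burden and potentially masking differences. They are also CD45-negative, so excluding leukocytes is not enough.

Take nodes at equal primary sizes, fix them and cut at least three levels. Stain for CD21/35 and IgD, with DAPI. Ignore network and macrophage signal, and count whole, nucleated, reporter-filled cells lacking CD21/35.

If your model is different, first process several nodes per group alongside nodes draining unlabelled tumours. Make sure the networks are visible and that labelled tumour stays fluorescent after the same processing. If the networks match the control, you need only check macrophages. If they are redder, exclude them.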